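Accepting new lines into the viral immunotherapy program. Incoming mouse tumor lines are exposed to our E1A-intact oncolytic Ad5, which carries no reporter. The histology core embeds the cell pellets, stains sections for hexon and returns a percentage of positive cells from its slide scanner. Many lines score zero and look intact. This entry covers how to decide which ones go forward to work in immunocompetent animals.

1. Retain zero-scoring lines for E1A testing. Hexon is a late protein, so its absence cannot distinguish failed entry from an early stall that may still stimulate immunity.
2. Set up 0, 10, 100 and 1,000 PFU per cell, including a permissive human line to show that the assay works.
3. Probe lysates for E1A at 24 and 48 hours. Compare with immediately washed cells, since the inoculum can contribute signal. Resolve weak bands by RT-qPCR, with a no-reverse-transcriptase control to expose contaminating DNA.
4. Accept every line that makes new E1A, whatever its slide score. Reject only those negative at the top dose in a valid run.
5. Measure surface MHC I and CD80 on live cells at about 100 PFU per cell, because both can rise without hexon or death. Report treated over mock background-subtracted medians from three independent experiments.
6. Confirm tumor response against vehicle and UV-inactivated virus, adding unarmed vector where relevant and CD8 depletion. Evidence across models is sparse, and E1A guarantees neither efficacy nor suitability for studying spread.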